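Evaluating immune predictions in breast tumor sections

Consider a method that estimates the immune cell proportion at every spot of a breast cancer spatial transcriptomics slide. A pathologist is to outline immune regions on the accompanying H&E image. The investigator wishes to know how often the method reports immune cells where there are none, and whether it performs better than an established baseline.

The obvious scoring rule makes every spot outside the outlines negative. On breast cancer sections, however, outlines can omit whole infiltrates, and even a slide without immune outlines can contain them. Correct detections are then scored as false positives. Retain the outlines as positives, and audit the disputed spots as follows.

1. Map immune estimates from expression alone and from the image alone, weighting 50 × 50 micron image patches by their overlap with each spot. Unmarked regions where both are high are worth pursuing. Where just one is high, inspect the H&E and leave the labels in place meanwhile.
2. Define candidates as unmarked spots where the method's predicted immune proportion exceeds Q3 + 1.5 × (Q3 − Q1), with Q1 and Q3 the lower and upper quartiles.
3. Add an equal number of random other spots from that slide, and annotated immune spots where available.
4. Cut a 100 × 100 micron H&E image around each spot.
5. Have a second pathologist grade infiltration as low (1), middle (2) or high (3), blind to group, predictions and original annotation. This is the essential step, because it supplies a judgment independent of both disputing sources.
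6. Test whether candidates grade above random spots, using a one-sided Wilcoxon rank-sum test.
7. Compare candidates with annotated spots to see how they stand against accepted infiltrates. A nonsignificant difference does not establish equivalence.

Since dense lymphocyte infiltrates are recognizable on H&E, the grades are informative whether the outlines or the predictions are at fault. The procedure recovers real infiltrates, although it does not yield a complete corrected annotation.

If the method trails its baseline, confirmed omissions may account for the gap, but the method could also be worse elsewhere. The first thing to try is rescoring both with the confirmed regions excluded. Report that comparison, and treat any remaining deficit as unexplained by those omissions.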